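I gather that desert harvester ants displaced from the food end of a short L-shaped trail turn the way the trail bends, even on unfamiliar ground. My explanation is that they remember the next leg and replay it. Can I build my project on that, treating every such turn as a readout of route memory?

Path integration, the ant's running position estimate, triggers an early turn roughly onto the inner leg's bearing, with scatter only after a second turn. Recall may explain that heading, but so could a fixed-size turn for finding the trail.

Displace about 15 nestmates each from a straight route and two with clearly different bend angles to one site. Record beyond the second turn and compare post-turn bearings rather than distances. Headings tracking the inner leg support retracing, while an unchanging turn angle does not. Make this your first experiment, and call the turns reorientation until then.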